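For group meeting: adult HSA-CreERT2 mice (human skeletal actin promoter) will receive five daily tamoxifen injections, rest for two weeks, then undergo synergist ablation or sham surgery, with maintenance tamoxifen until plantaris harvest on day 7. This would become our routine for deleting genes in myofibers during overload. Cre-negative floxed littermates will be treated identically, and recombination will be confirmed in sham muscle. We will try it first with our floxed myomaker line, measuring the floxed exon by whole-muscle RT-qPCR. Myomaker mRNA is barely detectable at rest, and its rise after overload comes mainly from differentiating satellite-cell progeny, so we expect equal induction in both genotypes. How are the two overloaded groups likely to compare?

If deletion stays within existing myofibers, equal induction makes sense, since most of the signal comes from satellite-cell progeny. Both genotypes get tamoxifen and surgery, so those effects are matched. And quiescent satellite cells shouldn't express the skeletal actin driver, so they should come through the first five injections with myomaker intact.

The two-week rest then lets tamoxifen largely clear. But we bring it back during overload, just as those cells activate and differentiate. Skeletal actin switches on during differentiation, including in myocytes that haven't yet fused. So the cells producing myomaker can also start making CreERT2 while its ligand is present, although labs report mixed results on whether this driver deletes genes in those cells. Any nuclei that fuse with the gene intact then enter a fiber already containing active Cre.

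Could deletion come too late to matter? Myomaker may rise before enough Cre accumulates, and existing transcripts take time to decay, so I'd expect some induction to survive. But differentiation is staggered over several days, leaving time for recombination and transcript loss by day 7. Because the assay reads the floxed exon, that loss counts directly.

Would the sham check warn us? It confirms deletion in resident myonuclei, but sham muscle has few differentiating cells, so it could look perfect while specificity fails under overload. We might then wrongly take a lower signal as evidence that established fibers supply much of the myomaker. Deletion before fusion could also impair fusion itself, and the same ambiguity would follow us to other floxed genes.

So I expect the overloaded Cre-positive mice to show less myomaker induction than their overloaded Cre-negative littermates, though I can't say by how much. For a routine aimed at existing myofibers, keep the five injections and the washout, and drop the maintenance tamoxifen.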